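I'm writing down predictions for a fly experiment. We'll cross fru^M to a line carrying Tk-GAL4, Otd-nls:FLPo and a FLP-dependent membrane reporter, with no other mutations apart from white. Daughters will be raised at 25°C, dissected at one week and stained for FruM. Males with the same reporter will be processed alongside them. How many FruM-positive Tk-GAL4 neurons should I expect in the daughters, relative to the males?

Counts do vary with the reporter, but you're using the same one in both sexes, so that needn't trouble the comparison.

The tempting prediction comes from arithmetic: each group has one allele or more making the masculinizing product, and one is enough in males, so the groups should agree. Such reasoning assumes that an allele making none of the product is irrelevant. Yet a normal allele and a deleted one are different things, and only an experiment can show whether the difference matters.

For these neurons it does. Your line supplies intact fru, so the daughters will be fru^M/+, and their specification is incomplete. Expect about five or six cells per hemibrain in males and fewer in the daughters. That direction is an observed fact with no settled mechanism, and you'll need a pilot to learn the size of the gap. Taken alone, it would wrongly suggest that FruM can't specify the whole group.

To see the male number in females, place that same copy of fru^M over the fru^4-40 deficiency. Build fru^4-40 into your reporter line first, allowing time to recombine it with any insertions on chromosome three. Keep Otd-nls:FLPo, since the alternative, fru^FLP, weakens fru itself. Include females without fru^M and males that are +/+, +/fru^4-40 and fru^M/fru^4-40. Note faint cells, and analyze counts by ANOVA with Tukey's test without pooling the two fru^M female genotypes. Write down three predictions for the females: none of these cells without fru^M, an incomplete set in fru^M/+, and a male set in fru^M/fru^4-40.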